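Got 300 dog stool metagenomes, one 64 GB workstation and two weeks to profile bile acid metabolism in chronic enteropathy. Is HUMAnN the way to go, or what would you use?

I wouldn't make HUMAnN the main analysis. At several hours per sample, 300 samples could use up your fortnight, and its pathway output describes bile acid metabolism poorly. I'd use a targeted gene search plus fast taxonomy. In dogs, 7α-dehydroxylation depends largely on Peptacetobacter (Clostridium) hiranonis, which is often depleted in chronic enteropathy, so you have a clear primary target.

1. Spend the first two days building references and timing ten samples. Collect Bai proteins from P. hiranonis, Clostridium scindens and C. hylemonae, a diverse set of bile salt hydrolases, and characterized hydroxysteroid dehydrogenases. Add related proteins, including penicillin V acylases, as decoys.
2. Trim with fastp and remove dog reads with Bowtie2. If time is tight, cap samples at 10 million read pairs first. Delete intermediates as you go, since disk space may run out before memory does.
3. Run DIAMOND blastx, keeping best hits over at least 30 amino acids, starting at 80% identity. Require baiE alongside other bai genes for a positive, since homologs may supply several of the others at once. Treat dehydrogenase results as exploratory because sequence predicts their specificity poorly.
4. Profile taxa with sylph against GTDB, which fits comfortably in 64 GB. Check that baiE works as a marker in your dogs. Its abundance should track P. hiranonis, and samples where it doesn't deserve a look for other carriers, false hits or too few reads to catch this short gene.
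5. Normalize to gene length and single-copy marker genes, then test prevalence and abundance in MaAsLin 3, including diet, batch and antibiotics. Aim to reach this step by day ten.

Get the medication histories now. Metronidazole and tylosin both deplete P. hiranonis and are commonly given to these dogs, so repeat the comparison in untreated animals.

HUMAnN is the better choice if you need broad metabolism and can borrow a cluster. If you suspect novel enzymes, assemble 10 to 20 informative samples with MEGAHIT and search them with HMMs. Where stool remains, LC-MS on about 30 samples will show whether the genes predict the actual bile acids.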